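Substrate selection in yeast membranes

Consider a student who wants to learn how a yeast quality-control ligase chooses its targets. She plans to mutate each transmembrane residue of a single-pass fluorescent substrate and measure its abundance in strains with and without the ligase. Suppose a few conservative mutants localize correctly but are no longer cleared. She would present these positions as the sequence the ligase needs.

That conclusion could mistake a substitution that blocks clearance for a residue that clearance requires. The two can come apart in human cells, where an overexpressed ligase can fail on point mutants yet act fully on an all-valine segment. Whether yeast ligases behave this way is unknown, so she should test hers.

She should replace the whole segment with the same number of valines, leaving the flanks intact. She then compares wild type, the replacement and one stabilized mutant in both strains, checking abundance and localization.

If the replacement is still cleared in a ligase-dependent way, the residues it changed are not required. Native valines have not been tested, and the helix itself may still take part. If it localizes properly but resists, she should confirm that another ligase can act on it and add candidate residues back, taking even weak rescue seriously. If it expresses poorly without the ligase, she needs a different scaffold before concluding anything.

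Until that comparison is done, her conclusion should read, "These substitutions impair clearance."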